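Why should integrated copies of an HIV reporter dwindle in a culture of dividing T cells? Probably because cells expressing viral genes are outgrown, while those with silent copies persist. A late sample then misrepresents the original integration. Any burdensome event can be obscured by the growth that follows it.

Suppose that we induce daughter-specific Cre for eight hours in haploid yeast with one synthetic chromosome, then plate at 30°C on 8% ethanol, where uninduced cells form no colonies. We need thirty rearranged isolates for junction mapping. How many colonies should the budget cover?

Recombination corresponds to viral expression, since it harms the cells that experience it. Mother cells and Cre mutants correspond to the silent carriers, and probably gain on the others. Picking thirty would leave the map short of material.

The bare control plate does not show that colonies are rearranged. Thin evidence suggests expecting only 25–40%, with the tolerance of the rest unexplained, so this design needs roughly 75–120 candidates. It is better to install a loxP reporter that inverts from Ura+ to Leu+ and omit leucine from the ethanol plates. That should raise the yield, which must then be measured afresh. Find the fraction p of random isolates positive by PCR across loxPsym sites, and the rearranged fraction q among some sequenced negatives. Budget for thirty divided by [p + (1 − p)q] if every candidate will be sequenced, or thirty divided by p if only PCR positives go forward.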